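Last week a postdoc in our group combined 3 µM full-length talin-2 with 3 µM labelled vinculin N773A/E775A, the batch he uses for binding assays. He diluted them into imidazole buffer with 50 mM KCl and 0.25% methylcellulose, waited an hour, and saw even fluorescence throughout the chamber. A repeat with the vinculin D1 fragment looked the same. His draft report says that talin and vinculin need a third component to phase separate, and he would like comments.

The conclusion does not follow, because both of his constructs would be expected to give an even field. N773A/E775A can count as active in a binding assay while remaining too closed to condense autoinhibited talin. It loosens one head–tail contact, and vinculin has a second. D1 has no tail to restrain it, but binding by itself probably leaves talin dimers unconnected.

The missing experiment uses full-length vinculin with both contacts broken. He should introduce K944Q, R945Q and K1061Q into his existing double mutant, purify it, and repeat the mixing in the same buffer. More methylcellulose should not be his first move. He should allow for salt from the protein stocks, try equimolar concentrations from 1 to 6 µM, and measure total droplet volume at one hour.

Round bodies that coalesce and regain fluorescence after bleaching would show that the pair suffices under these conditions. They should disappear when A50I is added to block talin binding. His present samples then become useful negative controls. None of this would establish what vinculin requires inside cells.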